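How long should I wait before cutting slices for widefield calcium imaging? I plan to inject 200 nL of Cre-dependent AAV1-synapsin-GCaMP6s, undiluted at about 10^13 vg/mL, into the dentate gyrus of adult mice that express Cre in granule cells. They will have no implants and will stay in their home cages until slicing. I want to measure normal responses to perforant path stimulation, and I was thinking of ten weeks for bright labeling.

The indicator matters more than the wait. Full-dose GCaMP6s targeted to granule cells with Cre-dependent AAV1 causes repeated generalized seizures. The synapsin promoter won't protect you, even though synapsin-driven GCaMP6s in AAV5 rarely causes them.

In mice without optical implants, GCaMP6s seizures cluster 6–8 weeks after injection and then mostly subside. Your animals could look fine at week 10 and still give you slices from a brain that had seized many times. That is a poor source of normal responses.

Use GCaMP6f. With AAV9-CaMKII delivery, either GCaMP6f or 200 nL of GCaMP6s diluted 1:50, to nominally 2 × 10^11 vg/mL, nearly eliminates seizures over twelve weeks in such mice. If you keep Cre-dependent AAV1, expect the switch to help, but verify it in a few animals. Record video, EEG and EMG for 24–48 hours weekly from week 2 to week 10, and analyze any affected mice separately.

I would order Cre-dependent GCaMP6f, run that check, and keep your ten-week date if the EEG is quiet and the slices give usable signals.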